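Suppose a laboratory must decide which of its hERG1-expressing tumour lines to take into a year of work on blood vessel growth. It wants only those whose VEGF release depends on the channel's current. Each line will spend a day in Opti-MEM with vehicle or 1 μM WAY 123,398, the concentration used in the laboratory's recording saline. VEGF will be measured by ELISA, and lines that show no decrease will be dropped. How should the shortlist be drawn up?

This screen could discard the very lines being sought. Although 1 μM WAY nearly abolishes hERG1 current in saline, much of that block disappears after 15 minutes in warm, serum-free Opti-MEM, for unknown reasons. Before screening, keep the usual dose and higher ones in medium with cells for a day. Apply these media to voltage-clamped hERG1-expressing cells, using drug-free medium as the baseline. Screen up to a dose that still blocks strongly, checking specificity in a line with related EAG channels but no hERG1. Drop an unresponsive line only once strong block is verified.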